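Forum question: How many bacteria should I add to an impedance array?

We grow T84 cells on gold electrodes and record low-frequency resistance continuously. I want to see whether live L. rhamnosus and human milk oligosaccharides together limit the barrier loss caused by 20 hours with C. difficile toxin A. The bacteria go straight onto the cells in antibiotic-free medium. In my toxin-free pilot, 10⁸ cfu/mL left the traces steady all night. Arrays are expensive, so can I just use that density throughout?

Best answer: Most people would take the highest dose the cells tolerate, but overdosed monolayers can look healthy until toxin arrives. Joint protection can peak at a low inoculum and vanish above 10⁷ cfu/mL, whichever instrument reads resistance.

Center your search on 10⁵. Run tenfold steps from 10³ to 10⁸ under toxin, with and without oligosaccharides, plus bacteria-free controls. Pick the density where the pair most exceeds its separate effects added together. Keep acidic wells in contention, since protective cultures can reach pH 5. Evidence for 10⁵ is narrow, so confirm your peak on a fresh array.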